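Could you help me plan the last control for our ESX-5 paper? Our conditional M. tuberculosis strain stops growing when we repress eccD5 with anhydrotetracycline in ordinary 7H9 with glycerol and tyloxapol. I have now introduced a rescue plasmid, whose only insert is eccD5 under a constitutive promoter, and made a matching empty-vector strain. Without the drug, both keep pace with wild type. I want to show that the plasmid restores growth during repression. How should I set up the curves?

You can stay with your ordinary 7H9. The medium becomes a concern when an ESX-5 knockdown expresses a porin such as MspA. Then either the copper or the zinc in 7H9 can inhibit growth, even before repression, and both must be left out. Your plasmid supplies only EccD5, so this is conventional complementation with no added porin.

1. Grow the complemented strain, the empty-vector strain and wild type carrying empty vector, with matched antibiotics.
2. Split each culture, and treat one half with 100 ng/mL anhydrotetracycline for three days.
3. Wash all cultures and inoculate independent replicates at OD600 0.01. Keep the treated halves on the drug, replenishing it weekly.
4. Follow OD600 until the controls plateau, and compare lag, growth rate and final density.
5. Immunoblot for EccD5, which should be depleted in the repressed empty-vector knockdown and present in the complemented one.

If the treated complemented strain grows like the untreated controls while the treated empty-vector knockdown stalls, report successful complementation.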